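When you measure proteins in fluid collected with a wipe, swab or pad, the absorbent can lower the reading for one protein while sparing another. In Atlantic salmon skin mucus spun through absorbents, medical wipes lower the complement C5 signal with no detectable loss of antigen-specific IgM. Gauze lowers IgM with no clear loss of C5, and cotton lowers both. Using one material consistently, or validating it for just one target, can therefore leave another target reading falsely low.

The material probably retains some of the protein. However, the assays also differ (sandwich ELISA for C5, amplified ELISA for IgM), so it could instead release something that interferes with one. Either way, a comparison with no absorbent reveals the problem.

For salmon skin mucus, start with Kimberly-Clark medical wipes for specific IgM and Norgesplaster gauze for C5, both cut to 2.5 × 7 cm. Expect no clear drop in the tube, but don't count on full recovery. Check your own supplies:

1. Split each of several scraped mucus samples, including weak and strong ones, into 300 µL aliquots, one per candidate material and one control.
2. Load them into 0.45 µm centrifugal filter tubes holding each material, with no absorbent in the control. Spin at 13,000 × g for 10 minutes at 4°C.
3. Assay each target against a standard or reference dilution curve, keeping matched aliquots on one plate.
4. Calculate percentage recovery as 100 × concentration with absorbent / control concentration.

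Good recovery in a tube does not guarantee it on the fish. Mucus absorbed from live salmon with wipes reads lower for C5 than mucus scraped off, or wiped off with the same material. Those methods differ in the fraction collected, volume and skin damage, so the gap belongs to the whole collection method, and gauze may not close it. Before relying on gauze for C5, compare it with wipes at matching sites on opposite sides of the same fish. Don't assume that these material preferences carry over to other proteins, assays, brands or species.

A single absorbent is still right when it passes for every target. If specific IgM in salmon skin mucus is all you measure, the medical wipes alone are adequate. Samples that never touch an absorbent need no such test.

Before collecting, choose for each protein the material with high, consistent recovery against the no-absorbent control. If no single material passes for all your targets, collect with separate materials and keep their filtrates apart. Use each at a fixed body site, because specific IgM reads higher at the tail than the trunk.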